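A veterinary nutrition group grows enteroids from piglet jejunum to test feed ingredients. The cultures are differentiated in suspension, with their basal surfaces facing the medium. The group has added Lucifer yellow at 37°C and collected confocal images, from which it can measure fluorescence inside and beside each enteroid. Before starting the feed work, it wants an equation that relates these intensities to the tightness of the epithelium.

Luminal fluorescence arises from two flows: diffusion between cells and any transport through them. Let L and B be the luminal and bath concentrations, V the luminal volume, G the leak conductance and J the inward pumping rate. Then

V × dL/dt = J − G(L − B).

If J is zero, dye enters only through leaks, and brightness means damage. However, differentiated basal-out human jejunal enteroids can pump Lucifer yellow inward, probably through BCRP, an apical efflux transporter facing the lumen. At steady state,

R = L/B = 1 + J/(GB).

With pumping, a tighter wall gives a brighter lumen, so exclusion scoring reverses the answer. Opening the junctions raises G and drives R toward one. This suggests a test based on retention.

1. Confirm polarity with actin or ZO-1 staining. Count small, round, thin-walled enteroids separately, since their barriers may be immature.
2. Load with 100 µM dye at 37°C. Try 30 minutes, and locate the plateau in a pilot.
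3. Follow about 40 enteroids for 90 minutes in calcium-containing medium. Calculate R from luminal and adjacent bath intensities, then retention as R(t)/R(0), timed from the end of loading.
4. Add EDTA in excess of the divalent cations, and reimage after 30 minutes.
5. Pass enteroids that load, hold and then release dye, using a cutoff separating untreated from EDTA-treated populations. Failure to load is ambiguous, since J could be small or G large.

Because J can conceal a modest leak, also wash out the bath dye and track background-subtracted luminal intensity relative to its initial value.

The human evidence is thin, laboratories report mixed results, and pig cells may differ. Check for accumulation yourself, and probe BCRP's role by loading a parallel sample with its inhibitor Ko143. If transport proves negligible and lumens stay dark until EDTA is added, use exclusion scoring.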